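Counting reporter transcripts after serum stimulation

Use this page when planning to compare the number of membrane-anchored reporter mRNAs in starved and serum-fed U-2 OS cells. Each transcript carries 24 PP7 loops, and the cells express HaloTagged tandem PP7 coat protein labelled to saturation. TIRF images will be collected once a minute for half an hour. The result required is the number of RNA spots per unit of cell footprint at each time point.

1. Keep the one-minute interval. Fast imaging matters when you are timing individual coat proteins, which stay on a single loop for only seconds in these cells. Here you are counting transcripts with 24 loops apiece. Nearly all mRNAs recruit protein once they have a dozen loops, and the length of any one visit does not enter your result.

2. Choose an exposure that shows spots clearly above background, and hold illumination and labelling constant across conditions. Otherwise a change in detection could pass for a change in number.

3. Set one spot-detection threshold and apply it to every image. Check it on cells expressing coat protein without the looped reporter, which should give almost no spots.

4. Count spots in each frame and divide by footprint area, so that larger cells do not appear to have a higher transcript density.

5. Plot density against time for starved and fed cells, and compare them as usual. Go ahead without dwell measurements or a weaker-loop construct, because neither is needed for this count.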